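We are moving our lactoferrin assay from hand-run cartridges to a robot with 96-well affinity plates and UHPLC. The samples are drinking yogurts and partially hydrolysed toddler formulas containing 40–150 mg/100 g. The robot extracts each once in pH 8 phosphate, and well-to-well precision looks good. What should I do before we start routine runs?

Carry spiked and unspiked portions of each product through everything, starting with two warm extractions. Heparin plates face the same matrix interference as cartridges, and precision cannot reveal losses. Plain phosphate often suffices, but hydrolysed formula recoveries vary between laboratories for untested reasons.

If under 90% of the spike returns, use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together. Capture survives the urea, while higher pH reduces recovery. Consider two or three extractions below 100 mg/100 g. Only one laboratory's evidence supports this recipe, so recheck it on your plates.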